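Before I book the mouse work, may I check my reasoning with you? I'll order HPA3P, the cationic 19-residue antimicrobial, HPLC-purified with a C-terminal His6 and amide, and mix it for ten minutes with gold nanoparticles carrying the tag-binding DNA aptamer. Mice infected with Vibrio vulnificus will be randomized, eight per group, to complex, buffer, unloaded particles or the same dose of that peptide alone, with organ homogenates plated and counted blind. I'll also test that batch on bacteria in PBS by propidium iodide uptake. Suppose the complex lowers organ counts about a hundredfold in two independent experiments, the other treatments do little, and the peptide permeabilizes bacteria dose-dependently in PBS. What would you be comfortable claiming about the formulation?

Let's start with the tag, since six histidines are a sizeable addition to nineteen residues. They are mostly uncharged at pH 7.4, although they could alter folding or gain charge in endosomes. That would matter if we were borrowing potency figures from untagged HPA3P. Here the same tagged, amidated peptide is in the complex, the free-peptide arm and the propidium iodide assay, which shows that it remains membrane-active. Any trifluoroacetate left from purification likewise goes into both peptide arms, so neither explains their difference.

Next we have the gold and its DNA coat. A cationic peptide can stick to DNA electrostatically as well as through its tag, and may cluster the particles during mixing. Some of that is quite plausible, so we shouldn't assume that loading is purely aptamer-specific. But however the complex assembles, it works in the supposed result, and the unloaded particles show that the carrier alone does little.

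Then we homogenize the organs. Particles collect in liver and spleen, so could they carry peptide into the tube and kill bacteria after sampling? They would have to kill 99% after dilution, in a homogenate full of proteases and competing membranes and proteins. That is unlikely with cold, prompt processing. Spiking a known inoculum into homogenate from a complex-treated animal would check it cheaply.

We can comfortably claim that loading His-tagged HPA3P onto these particles lowers V. vulnificus organ burden about a hundredfold in this mouse model, at a dose and schedule where neither component alone does much. We can also say that this peptide permeabilizes the bacteria in PBS, which is consistent with membrane damage contributing in vivo. Whether the particles help through stability, distribution or cell entry remains open, as does any survival benefit. The design supports the formulation claim, so booking the work is reasonable.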